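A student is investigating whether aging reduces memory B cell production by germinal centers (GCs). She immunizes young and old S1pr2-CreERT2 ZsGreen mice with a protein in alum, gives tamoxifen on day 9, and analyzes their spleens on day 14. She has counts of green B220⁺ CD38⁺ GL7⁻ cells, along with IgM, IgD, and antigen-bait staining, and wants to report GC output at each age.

Question 1. Do her counts measure GC output?

They probably overstate it. The driver also tags activated cells that form memory outside GCs, perhaps half the total. An age difference could reflect either route.

Question 2. Could later tamoxifen or her other stains solve this?

They could not. Direct memory formation continues throughout the response. Keeping only IgM⁻ IgD⁻ cells sacrifices over half of true GC descendants and supports conclusions only about switched memory. Bait can preferentially capture GC-independent cells.

Question 3. What should she do?

She should add Vav-tTA and Col1a1-tetO-H2B-mCherry, so that divisions under doxycycline halve the red signal. On day 6, she injects 2 mg doxycycline intraperitoneally and starts six days of 1 g/L in 5% sucrose water, keeping her other dates. Using each animal's follicular and GC cells as bright and dim standards, she counts mCherry-dim green memory as predominantly GC-derived. Evidence from different groups is mixed, so she should check at both ages that dim cells are more mutated and bright cells are nearly all unswitched.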